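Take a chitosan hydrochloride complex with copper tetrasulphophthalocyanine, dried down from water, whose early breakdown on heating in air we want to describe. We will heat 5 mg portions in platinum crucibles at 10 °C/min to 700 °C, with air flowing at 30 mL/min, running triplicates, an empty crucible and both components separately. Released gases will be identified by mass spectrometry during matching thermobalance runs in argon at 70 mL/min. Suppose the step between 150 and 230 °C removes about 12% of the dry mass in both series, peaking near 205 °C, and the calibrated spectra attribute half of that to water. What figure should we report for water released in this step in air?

The arithmetic gives me half of 12%, or 6% of the dry mass, but the water was measured in argon, so I need to decide whether that split carries over to air. Oxygen could open additional reactions, and copper phthalocyanine or the platinum crucible could catalyse them.

For that to change the figure appreciably, oxidation would have to replace a sizeable part of the step's products while leaving both its mass loss and its peak temperature unchanged. Oxygen uptake could in principle offset additional loss, but matching both features would be quite a coincidence. There is also a simpler explanation. Around 200 °C, a chitosan salt can release hydrogen chloride and undergo acid-promoted dehydration and chain cleavage, none of which needs oxygen. The phthalocyanine ring is stable at this temperature, and extensive burning of the polymer and char comes later. Oxidation of gases after they leave the sample would not alter what the solid itself released. I therefore expect oxygen to contribute little here.

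I also wonder about the different gas flows, since slower purging could retain hydrogen chloride and encourage dehydration. With only 5 mg of sample, however, the gases escape readily, and a substantial effect should have moved the peak or changed the loss. Neither happened.

I would report about 6% of the dry mass as water released between 150 and 230 °C in air, equivalent to 60 mg per gram, or roughly 0.3 mg from 5 mg of dry complex. I would state that this is inferred from calibrated mass spectra in argon, supported by the matching 12% step and 205 °C peak in both atmospheres. The figure includes any tightly bound water released alongside that formed by dehydration, and I would not extend the argon product balance to the later oxidative stages.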